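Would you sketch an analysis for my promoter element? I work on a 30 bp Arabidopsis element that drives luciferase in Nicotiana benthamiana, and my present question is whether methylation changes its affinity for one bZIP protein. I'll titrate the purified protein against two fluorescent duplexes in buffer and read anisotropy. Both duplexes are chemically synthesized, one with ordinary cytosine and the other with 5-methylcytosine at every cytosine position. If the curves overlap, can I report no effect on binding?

Anisotropy rises when protein binds a labeled duplex and slows its tumbling, so each curve reflects binding to exactly the DNA you put in the well. Your two methylation states are fixed by synthesis, and nothing in the mixture changes them.

An unchanged result is hard to interpret when a methyltransferase is targeted to a reporter inside an infiltrated leaf. Such a reporter can still dim markedly on demethylation, possibly because the leaf has already methylated it enough or because the fusion adds too little. Your comparison involves neither a leaf nor a methylating enzyme, so you can read it directly.

Hold each duplex at the same concentration, well below the expected dissociation constant. Titrate protein from zero through saturation, let the wells equilibrate, and collect your usual replicates. Fit a binding curve for each duplex and calculate the ratio of dissociation constants with its confidence interval. With overlapping curves and a ratio near one, report that methylation has no detectable effect on this protein's affinity for the element.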